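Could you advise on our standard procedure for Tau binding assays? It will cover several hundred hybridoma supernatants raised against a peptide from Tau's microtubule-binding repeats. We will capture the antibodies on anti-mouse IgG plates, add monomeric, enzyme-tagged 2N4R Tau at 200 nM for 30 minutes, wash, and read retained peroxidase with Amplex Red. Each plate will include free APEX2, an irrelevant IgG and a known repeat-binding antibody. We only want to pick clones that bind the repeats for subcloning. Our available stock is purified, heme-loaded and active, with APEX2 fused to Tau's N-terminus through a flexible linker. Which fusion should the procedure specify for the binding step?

An enzyme-tagged antigen reports binding faithfully when the tag leaves the epitope exposed, stays active and does not stick to the plate by itself. I need to see whether those conditions hold for this Tau. The repeats span roughly residues 244 to 368 of 441, so an N-terminal APEX2 is separated from them by about 240 largely disordered residues plus the linker. Tau's ends can fold back loosely, but those contacts are transient, and I see little prospect of them hiding the repeats. Moving the enzyme to the C-terminus would actually bring it closer in sequence.

I next wonder whether antibodies raised against a peptide will recognise the whole protein. That often fails with folded antigens, but monomeric Tau displays linear epitopes well. Could full-length Tau pick up antibodies against other regions? The immunogen came from the repeats, so there is little reason for such clones to be present, and antibodies against a carrier protein should remain dark.

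Then there is the format. Capturing the IgG makes the signal depend partly on antibody concentration, and monomeric antigen will wash off rapidly dissociating clones. That would trouble me for affinity ranking, but the aim is only to pick binders. At 200 nM for 30 minutes, useful antibodies should load well, and those that retain Tau through washing are the ones worth subcloning.

Finally, I consider false signal. Free APEX2 covers retention through the tag, irrelevant IgG reveals nonspecific Tau sticking, and the known repeat binder shows on every plate that the fusion can be captured through its repeats and detected. The stock is already heme-loaded and active.

I would specify the existing fusion, with APEX2 joined to the N-terminus of 2N4R Tau through the flexible linker, and run the procedure as drafted. I am confident that it suits this screen.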